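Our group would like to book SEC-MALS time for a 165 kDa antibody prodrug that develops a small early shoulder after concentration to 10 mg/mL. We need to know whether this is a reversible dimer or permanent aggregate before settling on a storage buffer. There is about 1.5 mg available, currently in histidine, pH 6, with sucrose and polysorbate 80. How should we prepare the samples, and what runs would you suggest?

I'd run a dilution series and a recovery test. Concentrate about 1 mg to 10 mg/mL, keeping the rest as an unconcentrated control. Spin samples for 10 minutes at 15,000 g, and bring matching buffer for a blank, since polysorbate micelles can overlap antibody peaks.

On an analytical 200 to 300 Å column in phosphate with 150 to 200 mM NaCl, inject 10 µL each at 10, 3 and 1 mg/mL, diluting immediately beforehand. Reinject the 1 mg/mL sample after 24 hours, alongside the control.

A dimer should approach 330 kDa. A shoulder that shrinks with dilution or time is reversible, while a constant fraction suggests stable aggregate. Because SEC dilutes the sample and changes its buffer, also run DLS across concentrations in your formulation to catch rapidly dissociating species.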